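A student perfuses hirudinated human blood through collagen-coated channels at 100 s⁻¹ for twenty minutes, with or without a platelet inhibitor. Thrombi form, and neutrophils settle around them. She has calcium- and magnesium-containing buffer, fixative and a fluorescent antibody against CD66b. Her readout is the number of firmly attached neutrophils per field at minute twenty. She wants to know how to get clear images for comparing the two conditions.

Question 1. Most people would begin by rinsing out the blood. Is that appropriate?

Yes. Rinsing clears red cells and unattached leukocytes, leaving the cells she wants to count.

Question 2. When would rinsing mislead her?

It would if she tracked live crawling afterward. Without flowing blood, healthy neutrophils slow down and lose their upstream preference. Her endpoint count involves neither speed nor direction.

Question 3. How should she proceed?

She should rinse every channel gently and identically, fix promptly, stain, and compare counts from matching positions within each donor.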